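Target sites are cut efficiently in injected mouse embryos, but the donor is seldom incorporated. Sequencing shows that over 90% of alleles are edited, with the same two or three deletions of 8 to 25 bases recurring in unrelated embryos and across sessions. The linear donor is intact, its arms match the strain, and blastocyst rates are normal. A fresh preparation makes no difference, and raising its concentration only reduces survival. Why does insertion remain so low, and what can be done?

Most likely, microhomology-mediated end joining is repairing the breaks before the donor can be used. Polymerase theta joins short repeats on either side of the cut, producing the same deletions repeatedly and usually destroying the guide site. Check by aligning your common deletions to the reference. Repeats of about 2 to 6 bases at the junctions would strongly support this.

I would first suppress polymerase theta, encoded by Polq. Co-injecting CasRx mRNA and Polq guides has improved knock-in in mouse embryos. The inhibitor ART558 is simpler to try, although you will need to titrate it, perhaps over 1 to 10 µM from injection through overnight culture. If small indels replace the deletions, classical end joining has taken over, so add the DNA-PK inhibitor AZD7648 at around 1 µM. It can promote large deletions, so check copy number and development before making animals.

Timing is the next suspect, since early cutting can finish before homologous recombination is most active. Injecting both blastomeres at the late two-cell stage, about 45 to 48 hours after hCG, exploits their long G2 phase. A biotinylated donor with Cas9-streptavidin can help further. If you currently inject the cytoplasm, switch to the nucleus to improve delivery without adding DNA.

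To separate these, compare your current conditions, Polq suppression and two-cell injection, using about 30 embryos each and your original donor concentration. Score individual blastocysts by PCR across both junctions, with primers outside the arms, and sequence the remaining alleles. Fewer recurrent deletions with more insertions confirms pathway competition, while improvement only at the two-cell stage favours timing.

If neither helps, try another guide cutting within about 10 bases of the insertion point, and make sure the finished allele cannot be recut. Then change donor format, using long single-stranded DNA for inserts below about 2 kb, or AAV6 if the insert and arms fit within about 4.4 kb.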